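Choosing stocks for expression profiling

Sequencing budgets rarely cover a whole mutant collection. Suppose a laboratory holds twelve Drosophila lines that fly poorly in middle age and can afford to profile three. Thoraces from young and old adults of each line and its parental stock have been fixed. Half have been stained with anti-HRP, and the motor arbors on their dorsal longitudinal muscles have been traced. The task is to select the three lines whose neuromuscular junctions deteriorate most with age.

Base the selection on loss of synaptic markers. HRP reveals neuronal membrane whether or not its synapses are intact, and in such mutants a deteriorating arbor often holds its length or grows. Ranking by shrinkage could therefore discard the best candidates.

Stain the remaining thoraces for HRP, presynaptic Synapsin and postsynaptic dPak, and image a matched region of one fiber to a constant depth. Identify boutons from HRP alone, so that those lacking markers are counted. With thresholds fixed from young controls, calculate 100 × positive boutons / all boutons for each marker in each animal.

Next, subtract the parental stock's young-to-old drop from the mutant's drop, and test that difference as a genotype-by-age interaction. Profile the lines with the largest well-supported excess loss, even if their arbors have lengthened. Bouton density is a poor substitute for this ranking, because elongation alone lowers it.

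Check the shortlist against flight at both ages, since marker loss does not prove functional failure. The supporting evidence comes from small samples, so confirm close rankings in a fresh cohort before sequencing.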